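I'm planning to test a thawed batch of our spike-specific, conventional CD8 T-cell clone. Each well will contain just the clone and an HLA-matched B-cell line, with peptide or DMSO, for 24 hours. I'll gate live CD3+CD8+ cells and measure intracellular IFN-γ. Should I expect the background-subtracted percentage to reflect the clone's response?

Whenever one sign identifies a responder, ask what else present could show it, since anything that does will be counted. Pinkness overcounts infected root nodules in hormone-treated chickpeas because uninfected growths turn pink too.

A day's stimulation of blood mononuclear cells has that weakness. IFN-γ from specific T cells draws MAIT, γδ and NK cells into producing it, and neither DMSO subtraction nor CD69 gating removes them. There you would exclude those lineages or stop near eight hours.

But that requires bystander lineages in the well, and yours holds only a clone and B cells. Every T cell in your gate belongs to the clone. Expect the percentage to reflect its response, and keep your timing, gates and subtraction as planned.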